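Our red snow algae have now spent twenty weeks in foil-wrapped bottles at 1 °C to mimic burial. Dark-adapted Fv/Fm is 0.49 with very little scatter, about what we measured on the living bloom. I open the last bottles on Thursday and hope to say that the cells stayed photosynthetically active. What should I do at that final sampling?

Add a rapid light curve, because long-darkened algae can retain a bloom-like Fv/Fm without measurable electron flow under illumination. Following your dark reading, give the same aliquot nine 20-second steps up to light that saturates fresh cells. At each irradiance E, compute relative electron transport, rETR = 0.5 × E × (Fm′ − F)/Fm′. Include a filtered blank and active algae as checks. Claim activity on Thursday only if transport is measurable; its absence would not prove death. For earlier dates lacking curves, say just that variable fluorescence remained.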